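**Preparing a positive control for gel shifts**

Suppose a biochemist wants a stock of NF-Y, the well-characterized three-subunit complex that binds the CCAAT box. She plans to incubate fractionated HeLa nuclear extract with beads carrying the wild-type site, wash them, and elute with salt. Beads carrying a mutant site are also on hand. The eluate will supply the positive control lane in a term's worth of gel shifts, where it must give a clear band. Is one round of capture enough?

An eluate from DNA beads contains many proteins besides the one sought, and some specific activity can stick to mutant beads as well. Both facts matter when an unknown factor is to be identified by mass spectrometry. The factor can be lost in a long list, and subtracting the control can remove it altogether. In that setting, it is worth piloting a second round in which each supernatant moves to fresh beads of the opposite type.

Here, however, the complex is already identified, and the product is simply its binding activity. There is no candidate list and nothing to subtract. Accompanying proteins are harmless as long as they leave the probe intact and the band clear.

She should bind the extract to wild-type beads in the presence of poly(dI-dC), wash, elute with high salt, and dialyze into binding buffer. A titration will show how much eluate gives a clear shift, while oligonucleotide competition and an antibody supershift will verify the band. She can go ahead with one capture and freeze the active eluate in single-use aliquots.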